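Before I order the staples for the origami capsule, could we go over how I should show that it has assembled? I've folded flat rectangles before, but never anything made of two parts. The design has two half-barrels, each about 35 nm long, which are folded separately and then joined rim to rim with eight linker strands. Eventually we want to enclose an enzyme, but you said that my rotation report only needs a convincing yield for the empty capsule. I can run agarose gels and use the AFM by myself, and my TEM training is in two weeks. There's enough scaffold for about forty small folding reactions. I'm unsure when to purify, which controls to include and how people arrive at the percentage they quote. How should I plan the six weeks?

Use agarose gels for the yield and TEM to show that the dimer band really contains capsules joined rim to rim. AFM is a useful early check, but tends to flatten hollow barrels. Order the linkers separately from the core staples, and leave unpaired scaffold or short thymine tails at the outer helix ends to prevent stacking.

In weeks one and two, once the staples arrive, screen each half at about six magnesium concentrations from 10 to 20 mM, using 10 to 20 nM scaffold, tenfold staple excess and an overnight or longer ramp. Run 1.5% gels in 0.5× TBE with 11 mM magnesium chloride at about 70 V, cooled, beside bare scaffold. Spend another twelve reactions on the best conditions, keeping sixteen in reserve.

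Purify the halves before joining, since leftover staples can interfere. PEG precipitation or 100 kDa filters will do, with gel extraction if misfolded species persist. Take these halves to your TEM training.

In weeks three and four, mix them equally and try two, five and tenfold linker excess overnight at 30 to 40 °C. Too much linker can cap both halves separately. Your controls are each half alone, each alone with linkers, and both together without linkers. Only the complete mixture should give a strong, slower band.

The usual quoted yield is the background subtracted capsule band intensity divided by all the origami signal in that lane, including smear and well but excluding free staples. Use unsaturated images, and measure before purifying the joined product, which would inflate the figure.

Use week five for three independent joining reactions, reporting the mean and standard deviation. Count about 300 negatively stained particles from random TEM fields as closed capsules, misjoined pairs or single halves, noting aggregates separately. Count each dimer as two halves, so 100 capsules and 100 singles means 67%. That leaves week six for repeats and writing.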